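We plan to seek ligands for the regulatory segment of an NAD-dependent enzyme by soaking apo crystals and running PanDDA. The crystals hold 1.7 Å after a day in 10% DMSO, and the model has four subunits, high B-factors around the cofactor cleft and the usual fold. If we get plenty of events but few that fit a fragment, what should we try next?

Most people would blame solvent for ruining the diffraction, but yours survives the soak. Consider instead that your software treats any deviation from average as a candidate. With so many places to deviate, background alone can outproduce real signal. Plant geneticists meet this when a genotyping program, probably by ignoring base qualities, reports many variants at positions where the whole family is identical.

Your high B-factors point to cofactor loops shifting between crystals. They would generate events with nothing bound, and you might wrongly abandon the library or the target.

So try the holo enzyme next, or better, first. Even well-diffracting apo crystals can flood PanDDA this way, and you don't need that cleft empty. Co-crystallize with 5 mM NAD, check that the cofactor stays bound and the loops ordered after a mock soak, and supplement the soak with NAD if occupancy drops.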